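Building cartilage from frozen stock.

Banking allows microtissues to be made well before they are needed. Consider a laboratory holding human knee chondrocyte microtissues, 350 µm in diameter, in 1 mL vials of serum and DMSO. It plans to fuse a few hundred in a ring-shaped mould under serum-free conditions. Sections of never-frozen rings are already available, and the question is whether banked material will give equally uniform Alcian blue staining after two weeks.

Wash out the DMSO in high protein, then reduce the protein gradually. After thawing at 37 °C, use 10 mL of DMSO-free 90% serum per vial, five minutes each in 50% and 10% serum, and finally a wash and resuspension in serum-free medium, all warm. Direct dilution can kill surface cells, presumably by oncotic shock. Because these surfaces form the joints, lasting glycosaminoglycan-poor seams can develop despite high overall viability. The evidence is preliminary, so compare both thawing routes with matched unfrozen tissue, checking for dead rims and pale interfaces.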